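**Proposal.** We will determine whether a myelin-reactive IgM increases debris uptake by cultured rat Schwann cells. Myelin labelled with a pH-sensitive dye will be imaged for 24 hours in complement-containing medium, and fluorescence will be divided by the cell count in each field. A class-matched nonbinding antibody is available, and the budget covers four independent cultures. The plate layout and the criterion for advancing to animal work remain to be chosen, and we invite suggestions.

**Review.** Proliferation might be expected to confound the signal, but counting cells deals with that.

The open choice of comparator matters more, since one reagent could end up answering two questions: whether anything increased, and whether recognition of the target was responsible. A matched reagent serves for the first only if it leaves the system undisturbed. If it dampens the response, doing nothing looks like success.

The nonbinding antibody carries that risk. With microglia, at least one control IgM can reduce 24-hour myelin uptake below vehicle. I cannot say whether Schwann cells do likewise, but if so, an isotype-only criterion could commit animals to an ineffective antibody.

I recommend three arms on every plate, all containing cells and myelin: vehicle, candidate and isotype. Use matched, preservative-free buffers, with both antibodies at 20 and 80 µg/mL. Form all three ratios within each culture, and estimate intervals from their logarithms. Isotype/vehicle will test my concern, and a departure from 1 should prompt a second nonbinding IgM. Advance the candidate only if its interval against vehicle is entirely above 1, establishing increased uptake, and its interval against isotype is too, supporting specificity.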